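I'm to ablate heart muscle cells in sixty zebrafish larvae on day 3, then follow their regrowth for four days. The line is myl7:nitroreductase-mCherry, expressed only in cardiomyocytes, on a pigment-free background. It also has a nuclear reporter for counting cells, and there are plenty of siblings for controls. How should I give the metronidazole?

Fading fluorescence could be mistaken for cell loss, but I'll have nuclear counts for that.

I'm aiming a freely spreading drug at one organ. That causes trouble wherever other tissues share the sensitivity, because their loss contaminates the phenotype. With gfap, a bath would hit the nervous system too, and I'd use the caudal vein, which can deplete the heart without detectable retinal loss, probably by reaching it first.

But that problem requires a second population making the enzyme, and this line has none. The promoter already supplies the selectivity. I'll use an ordinary bath, starting at 10 mM for 24 hours in the dark, with the usual vehicle and transgene-negative controls, then wash out and follow recovery.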